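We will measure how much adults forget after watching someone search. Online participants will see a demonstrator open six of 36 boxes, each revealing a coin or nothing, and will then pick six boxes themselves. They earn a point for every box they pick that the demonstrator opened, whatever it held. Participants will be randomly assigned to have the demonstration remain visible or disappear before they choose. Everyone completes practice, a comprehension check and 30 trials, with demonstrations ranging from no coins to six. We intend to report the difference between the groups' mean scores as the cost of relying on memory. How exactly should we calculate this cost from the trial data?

Does the score reward the behaviour of interest? I think so. Every opened box earns a point, so participants have no reason to explore or avoid empty boxes. Could the coins tempt them anyway? A little, but practice and the comprehension check should limit that. Both groups also see the same range of coin counts. If coins make some locations easier to remember, that is part of the memory effect.

Does the visible display do more than store information? It lets people copy directly, but that is the intended comparison. Their remaining errors provide a baseline for slips and inattention. Scores near six would not invalidate it.

Must I subtract guessing? Six random picks from 36 boxes give one point on average. Subtracting that point from both groups leaves their difference unchanged. Lucky guesses do mean that points lost are not exactly locations forgotten. The gap can also include locations never encoded. Neither undermines a quantity described as the cost of relying on memory.

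Are the trials independent? No, each person supplies 30, and people were the units randomised. I would therefore summarise each person first.

The planned difference is sound, and I am confident you can go ahead. Score each trial from zero to six by counting chosen boxes that the demonstrator opened, regardless of contents. Average all 30 trials for each participant, leaving out practice and using the same mix of coin counts in both groups. Then subtract the disappearing group's mean from the visible group's mean. For the standard error, divide each group's variance of participant means by its number of participants, add the two values and take the square root. Report the cost in points per trial with a Welch 95% confidence interval. Dividing it by six and multiplying by 100 expresses it in percentage points of accuracy.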